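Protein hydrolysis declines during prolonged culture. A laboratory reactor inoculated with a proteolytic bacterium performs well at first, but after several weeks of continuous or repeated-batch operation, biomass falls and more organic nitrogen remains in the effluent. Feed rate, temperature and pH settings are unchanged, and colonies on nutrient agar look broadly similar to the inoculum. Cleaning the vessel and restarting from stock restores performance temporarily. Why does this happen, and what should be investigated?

The likeliest cause is takeover by mutants that make little or no protease. Secreted protease is costly, but the peptides it releases feed everyone, so these cheaters outgrow producers until hydrolysis cannot support the population. They look normal on nutrient agar, where protease is unnecessary, and evolve again after each restart.

First, plate stock, early and late samples on skim milk agar and score about 100 colonies each for halos. Measure supernatant protease per unit biomass with azocasein too, since halos can miss partial losses.

- A rising fraction of weak producers supports cheating. Confirm that they grow poorly alone on the feed protein, grow well on its hydrolysate and increase when mixed with the ancestor on protein.
- If those isolates are another species by 16S sequencing or MALDI-TOF, trace contamination through the feed and lines.
- If late isolates perform normally in fresh medium, check dissolved oxygen, ammonia, fouling and probe calibration, because unchanged settings do not guarantee unchanged conditions.
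- If biomass drops abruptly, spot filtered effluent on a lawn of the stock to look for phage.

If cheating is confirmed, restart from a verified frozen stock before the usual decline, and never reseed from the old reactor. Retaining producers on carriers may extend runs by keeping the peptides near the cells that release them.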